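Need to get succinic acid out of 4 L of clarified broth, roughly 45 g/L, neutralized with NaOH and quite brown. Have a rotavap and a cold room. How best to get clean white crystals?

I'd decolorize, acidify and crystallize cold. Expect roughly 110 to 130 g from your 180 g.

1. Add concentrated HCl to pH 2 in a hood, about 270 mL, watching for foam.
2. Stir with 1 to 2% w/v activated carbon at 60 °C for 45 minutes and filter through Celite. Repeat if still brown.
3. Rotavap at 60 °C to about 1 L. Going much further risks crystallizing NaCl.
4. Cool slowly, then leave overnight at 4 °C.
5. Filter and rinse sparingly with ice water.
6. Recrystallize from about 2 mL of near-boiling water per gram, with more carbon if tinted, and dry at 50 °C.

Pure crystals melt around 185 to 188 °C, and silver nitrate reveals leftover chloride. Concentrate the recrystallization liquor for a second crop.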